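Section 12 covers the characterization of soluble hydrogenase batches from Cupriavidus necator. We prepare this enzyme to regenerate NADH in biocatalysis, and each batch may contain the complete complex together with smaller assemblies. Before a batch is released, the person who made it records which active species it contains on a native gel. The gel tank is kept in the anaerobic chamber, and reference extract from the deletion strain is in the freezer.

Develop these gels in a sealed vessel under 100% hydrogen. The chamber's 3–4% can leave even a major species unstained.

1. Run two chilled, anoxic Blue Native gels with equal loads and a deletion lane, so that unrelated staining can be recognized.
2. While still in the chamber, seal one in anoxic buffer with 1 mM benzyl viologen, because air bleaches the reduced dye.
3. Flush with pure H2 at the vented station and maintain that atmosphere. This step matters most, since it raises dissolved hydrogen from about 30 µM to about 0.8 mM. Hydrogen both feeds the reaction and helps reactivate oxidized enzyme, and species differ in how much they need.
4. Photograph through the vessel until no additional bands form, so that slow species are counted.
5. Develop the second gel in chamber gas with the same dye for the same time. The effect is documented for just one enzyme, and this comparison checks it for ours.
6. Enter the pure-hydrogen bands in the batch record by apparent mass, because that gel gives the fuller inventory.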